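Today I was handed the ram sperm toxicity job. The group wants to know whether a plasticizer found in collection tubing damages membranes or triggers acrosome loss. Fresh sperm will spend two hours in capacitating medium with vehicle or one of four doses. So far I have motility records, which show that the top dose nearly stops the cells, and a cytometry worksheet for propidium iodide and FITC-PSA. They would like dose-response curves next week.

A quick run could make this plasticizer look harmless, or even beneficial. Vigorous control sperm are likely to stick together by their heads and fall outside my gate, whereas immobilized sperm come apart and get counted. My control could read 20–30 points too low for integrity and too high for total reaction, distorting both curves.

I need single cells, but freeing them damages membranes. Viability therefore has to be recorded and fixed first.

I will score total motility on its own aliquot, then dilute each sample about twentyfold into Dulbecco's PBS with calcium and magnesium, making 1 mL at one million sperm/mL. My incubations will be shielded from light at room temperature. Each tube gets 1 µL of fixable red amine-reactive dye for 30 minutes, then 145 µL of 16% paraformaldehyde, and no more than six hours in the refrigerator. A day in that mixture falsely increases reaction. If I am delayed, I can swap it for wash buffer and refrigerate for up to 48 hours.

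My wash buffer is PBS without calcium or magnesium, plus 2 mg/mL BSA. I will pellet the cells, rinse with 1 mL, and pellet again. Next come 10 minutes in 200 µL of 1% Triton X-100, intentionally strong to loosen clumps. I will top up with 800 µL of buffer, centrifuge, and resuspend in 133 µL of Accumax. After 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, which I must titrate), I will add 200 µL of Accumax and acquire.

Faint red means membrane-intact, and faint PSA means reacted. I will tabulate intact, total reacted and live reacted percentages beside motility.

Support for this approach is thin outside horses, so I will pilot it on lively ram controls. Intact minus motile should be around zero or above. A deficit much beyond four points sends me to the microscope to look for clumps before I fit anything.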